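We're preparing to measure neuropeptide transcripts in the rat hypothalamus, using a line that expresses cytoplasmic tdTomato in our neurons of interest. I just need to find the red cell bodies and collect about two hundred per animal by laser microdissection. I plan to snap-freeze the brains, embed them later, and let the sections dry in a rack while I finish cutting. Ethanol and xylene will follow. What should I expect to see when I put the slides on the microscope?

You risk seeing faint cells or none. In fresh-frozen mouse brain, soluble GFP and mCherry become undetectable after air-drying, ethanol and xylene, and snap-freezing before embedding causes considerable tdTomato loss. Those effects are known in mice, so check them in your rats before committing the cohort.

You may well be able to keep your line. With carefully optimized handling, soluble tdTomato can still mark somata in mouse brain, and somata are all you need. Pilot the following procedure, copying all of it before you vary any part.

1. Embed the tissue fresh, and only then freeze it.
2. Precool the slides, and warm each section barely enough to attach it.
3. Keep the mounted sections frozen while you finish cutting.
4. Pass them rapidly through 70%, 95% and 100% ethanol and then xylene, and inspect them on the capture microscope.

Alongside this, process adjacent 10–12 µm sections from the same block conventionally. Air-dry them on glass for five minutes, give them 30 seconds each in 75%, 95% and 100% ethanol, and leave them in xylene for one minute. View both sets with the same settings.

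Also perfuse one rat with paraformaldehyde before freezing its brain. This establishes whether the reporter is expressed, although bright fixed cells do not predict what the capture slides will show. If even this tissue is dark, work on expression and imaging first.

Then let the paired sections decide. If the air-dried ones show the cells clearly, keep that routine with freshly embedded blocks. If neither set does, pilot a nuclear reporter or a direct transmembrane fusion such as ChR2-YFP, remembering that a functional channel could affect your transcripts. If only the sections kept frozen show distinct cell bodies, keep your tdTomato rats and use that entire procedure for every animal.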